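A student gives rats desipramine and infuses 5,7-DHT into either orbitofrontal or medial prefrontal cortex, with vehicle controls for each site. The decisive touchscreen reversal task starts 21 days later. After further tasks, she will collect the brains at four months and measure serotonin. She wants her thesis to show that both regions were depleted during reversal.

**What should she expect at four months?** Orbitofrontal serotonin will probably be near sham, despite roughly 80% depletion at three weeks. Medial prefrontal serotonin should recover only partly. These expectations rest on limited evidence.

**How can she check depletion during reversal?** She should collect separate, identically infused rats and shams on day 21. About 16 × (SD/difference)² + 1 per group, using the expected early deficit, gives 80% power at a two-sided alpha of 0.05.

**Should normal final serotonin disqualify a rat?** No, because that assay cannot distinguish a recovered lesion from a failed one.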